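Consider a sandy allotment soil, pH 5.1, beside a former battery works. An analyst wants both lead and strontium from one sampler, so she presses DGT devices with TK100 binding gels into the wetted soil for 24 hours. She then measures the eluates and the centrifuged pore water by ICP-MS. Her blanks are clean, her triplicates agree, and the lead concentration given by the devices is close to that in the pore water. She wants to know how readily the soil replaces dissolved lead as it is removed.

It is tempting to conclude that replacement is rapid, but that reading requires a sampler that only removes metal. TK100 gives up protons as it binds cations, and the acid can apparently free sorbed lead. Replicates share this effect, and blanks cannot reveal it.

The analyst should deploy Chelex devices alongside TK100, at the same moisture, temperature and duration. For each resin, the bound mass is M = ce(Vlayer + Veluate)/fe, from the eluate concentration, the gel and eluate volumes, and that resin's recovery. Then cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, D the diffusion coefficient, A window area and t time. Dividing cDGT by the pore water concentration gives the resupply ratio R.

Her conclusion should rest on the Chelex R, with a value near 0.2 meaning limited resupply. TK100 can read roughly three to ten times higher, and weakly buffered sand is most at risk. The acid explanation is unconfirmed, but she can test it by comparing pH at the device face and in bulk soil. TK100 remains her choice for strontium.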